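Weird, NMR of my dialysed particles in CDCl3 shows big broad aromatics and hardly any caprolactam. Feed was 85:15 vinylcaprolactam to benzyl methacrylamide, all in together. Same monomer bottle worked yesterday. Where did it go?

Most likely into the dialysis water. Methacrylamides tend to be consumed ahead of vinylcaprolactam, and one with a hydrophobic group close to the backbone can form particles that largely exclude it, possibly because the growing chains become too hydrophobic. That is plausible for benzyl but needs checking, since a stalled batch also leaves monomer to wash out. Yesterday's success makes the bottle an unlikely culprit.

1. Check conversion first by drying and weighing an aliquot. The benzyl monomer is only about 18% of your monomer mass, so a yield near that fits, as does an unchanged DLS size between 20 and 50 °C. Next time, degas thoroughly, start with all the vinylcaprolactam and crosslinker, and feed the methacrylamide over 30 to 60 minutes, beginning about three minutes after initiation. If NMR still shows enrichment, lower the loading or try a methacrylate with a longer spacer.

2. Acid hydrolysis also gives a low yield, especially with unbuffered persulfate. Check the crude mixture's pH and NMR, if you kept any: vinyl signals indicate exclusion or stalling, while free caprolactam and acetaldehyde indicate hydrolysis. For hydrolysis, add about 10 mM sodium bicarbonate, or switch to an azo initiator near neutral pH.

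3. If the yield is good, the units may be there but too immobile to see, since crosslinked or poorly swollen regions give very weak solution signals. Compare the dry FTIR spectrum with both homopolymers, or use solid-state carbon NMR.

Before remaking anything, check the integration. Residual chloroform at 7.26 ppm inflates the aromatics, and the benzyl methylene overlaps the vinylcaprolactam backbone signal near 4.4 ppm, so use the ring methylene near 3.2 ppm. Rerunning a well-dried sample in deuterated dichloromethane clears the aromatic region.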